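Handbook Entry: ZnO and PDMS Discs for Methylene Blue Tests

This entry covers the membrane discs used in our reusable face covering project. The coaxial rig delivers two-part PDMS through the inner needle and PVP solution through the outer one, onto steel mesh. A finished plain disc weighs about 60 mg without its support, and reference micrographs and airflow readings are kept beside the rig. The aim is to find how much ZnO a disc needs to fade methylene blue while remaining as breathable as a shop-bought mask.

1. Keep ZnO out of both spinning liquids. This matters more than any later adjustment. Adding it to the PVP can turn the washed disc into a film that passes almost no air, even when just 1 wt% or so stays behind. Disturbed crosslinking and mixing of core with shell are possible causes, but neither is established.

2. Collect at 100 °C and keep the discs at 100 °C for 24 hours. The silicone must set before it meets any particles. Include several control discs, because plain mats often miss the airflow target too.

3. Wash in three changes of ethanol. This removes the PVP and exposes the silicone surface.

4. Cover each supported disc with ZnO in isopropanol at 0.1–0.35 mg/mL, offering 4–14% of the disc's mass. Calculate volume as ZnO mass divided by concentration. For 60 mg discs, 2.4, 4.8 and 8.4 mg each require 24 mL at 0.1, 0.2 and 0.35 mg/mL, respectively. Expect clumps if the supply exceeds about a fifth of the disc's mass.

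5. Expose the immersed discs to 365 nm light at 5 mW/cm² for two hours to anchor the particles. Rinse off loose powder and dry.

6. Image the finished discs and test them at 100 Pa, aiming for distinct fibers and about 80–180 L/(m²·s). Earlier images do not count, since an intact shell makes even a faulty fiber look normal. Dye fading does not count either, since fused films can be highly active.

7. Compare passing discs with a particle-free disc under the same UV exposure, because light alone can fade dye. Select the smallest adequate loading. Useful activity may take around 7 wt% retained, where airflow tends to scatter more.

8. Test particle capture independently. Alcohol discharges the fibers, and one layer may let roughly a third of submicron particles through.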